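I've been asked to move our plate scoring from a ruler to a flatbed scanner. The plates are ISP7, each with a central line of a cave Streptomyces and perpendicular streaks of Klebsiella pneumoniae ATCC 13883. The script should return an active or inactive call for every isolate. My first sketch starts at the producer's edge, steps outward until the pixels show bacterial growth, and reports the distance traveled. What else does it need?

My stopping rule is the problem. On ISP7 this strain grows close to some cave Streptomyces and is partly or completely inhibited farther out. My loop would quit at the first growth and never reach the evidence.

So I need an intensity profile of the entire streak. I'll subtract the neighboring agar background and plot growth against distance from the producer. The reference will be the same profile from a matching ISP7 plate with an inactive isolate, swabbed from the same 0.5 McFarland suspension and scanned with identical settings.

Wherever the test profile falls clearly below the reference, I'll store a start, an end and a grade. Bare agar is complete inhibition, and reduced growth is impairment. A simple growth threshold would lose the second kind.

A skipped swab also makes a dip, so ambiguous profiles go back for replicates swabbed in both directions. I'll accept dips that recur at one distance while the controls stay even.

I'm rewriting the loop to run to the tip and return "active" for an inhibited interval at any position.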